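**Measuring bacterial aggregates and c-di-GMP in a host**

A c-di-GMP biosensor that works in culture can distort the aggregates you see in a host. In hatchling squid mucus, high-c-di-GMP *Vibrio fischeri* lacking six phosphodiesterases forms aggregates when labeled with constitutive GFP, but shows small, diffuse groups of cells when carrying the AmCyan/TurboRFP sensor pFY4535. Taking both size and c-di-GMP from the sensor would make this strain look like a poor aggregator, although with GFP it forms larger aggregates than a low-c-di-GMP strain.

Heavy reporter expression is a possible explanation, but so are plasmid loss and other features of the construct. A separate label provides a reference whichever is responsible.

The sensor alone is still appropriate for ranking strains in resuspended cultures or seawater. In squid, it also distinguishes the low strain from wild type. A single GFP/mCherry construct works for reading *sypA* or *bcsQ* promoter activity in squid, where the high strain aggregates as it does with constitutive GFP.

With pFY4535 in the high strain in squid, expect the distortion and withhold the host c-di-GMP reading, since abnormal groups may not represent normal aggregates. One way to measure morphology is to inoculate separate animals with bacteria carrying only constitutive GFP on pVSV102, then record aggregate areas and counts at 3 hours, including zeros.

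The effect is not established for other sensors, strains, hosts or colonization stages, so in those cases compare sensor and plain-label versions of each strain first. Match the dose and imaging time, and use enough animals to see the normal variation in aggregate area, number and compactness. Start with the highest-signal strain, but include them all, because agreement in wild type does not validate a mutant.

If the versions match, you can use the sensor version's aggregates, although the match does not prove that the sensor reads accurately. Outline aggregates in the constitutive channel, subtract each channel's background, and divide the responsive signal by the constitutive signal to obtain a relative reading. If the versions differ, identify the outlier with a third label, such as constitutive mCherry. If it is the sensor, withhold that host reading.

Plan from the start to measure morphology in separate animals with a plain constitutive label, and interpret the sensor in the host only for strains whose aggregates match that reference.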